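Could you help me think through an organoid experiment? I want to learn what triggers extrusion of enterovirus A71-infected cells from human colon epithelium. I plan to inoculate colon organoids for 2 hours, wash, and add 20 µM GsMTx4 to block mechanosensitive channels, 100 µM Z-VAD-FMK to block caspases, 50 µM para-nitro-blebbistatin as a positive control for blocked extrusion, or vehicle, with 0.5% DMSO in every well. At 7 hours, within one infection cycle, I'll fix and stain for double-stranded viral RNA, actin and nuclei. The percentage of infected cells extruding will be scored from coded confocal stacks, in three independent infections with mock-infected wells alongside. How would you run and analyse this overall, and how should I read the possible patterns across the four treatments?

Extrusion is an actomyosin-driven squeeze that can be triggered by apoptosis or by force sensed through channels such as Piezo1. Blebbistatin blocks the shared machinery, while your other inhibitors test the triggers. Adding them after inoculation largely spares entry, and stopping at 7 hours limits confusion from spread.

I would define extrusion beforehand as a nucleus crossing the apical actin border, wash gently, and aim for roughly 100 infected cells per condition per infection. Compare each drug with vehicle, treating infection as a block (n = 3), and report effect sizes with intervals. Your stacks also give infection frequency and viral RNA intensity, which would reveal reduced replication.

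Infected cells should extrude more than mock cells, and blebbistatin should suppress this. Given that, a reduction with GsMTx4 alone points to mechanosensitive channels, though not specifically Piezo1. A reduction with Z-VAD alone points to caspases. If both work, the pathways may act in sequence or in parallel. If neither works, consider another trigger, redundancy or incomplete inhibition. If blebbistatin fails, negative results are uninterpretable.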